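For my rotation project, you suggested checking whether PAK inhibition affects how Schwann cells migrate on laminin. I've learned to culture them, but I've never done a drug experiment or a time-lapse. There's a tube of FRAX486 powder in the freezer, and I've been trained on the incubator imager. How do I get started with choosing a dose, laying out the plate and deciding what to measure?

Start with a small dose-finding experiment on sparse cells, which will double as your practice time-lapse.

Make a 10 mM stock in DMSO, using the molecular weight on the label (about 5.1 mg/mL for the free base). Wear gloves, check that it dissolves fully, and freeze small aliquots at minus 20 °C. Try 0.03, 0.1, 0.3, 1 and 3 µM. Make a 1,000-fold stock of each in DMSO, then dilute into warm medium so that everything contains 0.1% DMSO.

For the first run:

- Coat a 24-well plate with poly-L-lysine, then 10 µg/mL laminin for one to two hours at 37 °C. Don't let the laminin dry.
- Seed about 5,000 cells per well and leave overnight, aiming for cells that rarely touch.
- Use three wells each for the five doses, DMSO alone and untreated cells, scattering conditions across the plate. Keep the medium consistent, since forskolin and neuregulin affect shape and movement.
- Add drug, then leave the plate in the imager for an hour so condensation clears.
- Image three or four fields per well in phase contrast at 10x, every ten minutes for 12 hours.

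Make mean speed your main measurement, with persistence and cell shape as secondary ones. Track about 30 cells per condition using Fiji's Manual Tracking, following the nucleus because Schwann cell processes move even when the cell stays put. Choose cells from the first frame, blind to treatment, and end tracks at division.

In a parallel plate, treat for one to two hours and blot for phospho-PAK1/2 (Ser144/141) and total PAK. Choose the lowest dose that clearly reduces phosphorylation without detachment or death, as off-target effects become likelier in the micromolar range. Then repeat on three separate days, treating each day as one replicate.

If migration changes, there's a later control to run before concluding that it needs PAK's kinase activity. In fibroblasts, inhibited PAK can disturb movement by driving excess PI3K signalling. This varies between cell types and may not apply to yours, so check spreading and blot spare lysate for phospho-AKT and total AKT. Then compare DMSO, FRAX486, a PI3K inhibitor (10 µM LY294002) and both drugs. Recovery with both would implicate PI3K, but the test only works if cells still migrate with LY294002 alone.

If the controls barely move, try fresh laminin, thawed slowly on ice. A scratch assay is a useful fallback if tracking proves difficult, although proliferation also contributes to closure.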